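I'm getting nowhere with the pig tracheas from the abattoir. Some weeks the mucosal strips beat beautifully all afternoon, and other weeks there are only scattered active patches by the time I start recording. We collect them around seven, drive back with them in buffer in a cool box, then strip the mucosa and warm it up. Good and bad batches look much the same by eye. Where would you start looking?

I'd start at the abattoir, with scald water entering the airway and variable delays before removal. Both can damage epithelium invisibly. Ask for unscalded animals if possible, note the time from kill to buffer, reject tracheas containing dirty fluid or blood, and rinse immediately.

Next comes transport. Use plenty of fresh buffer with potassium, calcium and glucose, log the temperature, and keep tissue off frozen packs. Allow 30 to 60 minutes at 37 °C before judging, since chilled cilia recover slowly.

To locate the damage, examine warmed epithelial snips at collection if possible, on arrival and after stripping. Patchiness from the outset implicates slaughter, deterioration on arrival implicates transport, and later loss means you should leave the mucosa on its cartilage. If it's transport, try carrying half a trachea unchilled, since cold plain saline or hours of refrigeration can leave fewer cells beating in mouse trachea, though pig may differ. Meanwhile, collect four or five tracheas separately and use the best.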